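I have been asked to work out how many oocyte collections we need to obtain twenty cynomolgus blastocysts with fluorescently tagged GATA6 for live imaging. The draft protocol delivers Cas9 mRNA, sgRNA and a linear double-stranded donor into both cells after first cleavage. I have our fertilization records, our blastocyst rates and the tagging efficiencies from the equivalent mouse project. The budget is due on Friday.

This draft applies mouse timing to monkeys, so the budget would assume a yield we are unlikely to get. Cynomolgus knock-in appears best in zygotes, much worse at two cells and worst at four, despite the approach of genome activation. I will move injection to the two-pronuclear stage and suppress competing end joining with CasRx mRNA at 100 ng/µl plus three POLQ guides at 50 ng/µl each. Because the timing evidence is narrow, I will measure tagged blastocysts per injected zygote in a pilot, divide twenty by that fraction, and convert zygotes into collections.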